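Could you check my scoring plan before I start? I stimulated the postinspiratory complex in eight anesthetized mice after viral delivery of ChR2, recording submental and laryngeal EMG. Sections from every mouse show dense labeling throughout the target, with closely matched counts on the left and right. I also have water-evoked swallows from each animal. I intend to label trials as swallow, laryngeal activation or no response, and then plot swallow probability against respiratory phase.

Your three labels will do. An extra one is needed when sparse, lopsided expression may activate both muscle groups without coordinating them, giving a swallow lookalike that peaks in the larynx first, stays within the pulse and lengthens with it. Your mice all have dense, matched labeling, so that concern does not apply.

Score as planned, using each mouse's water trials as the timing reference. A swallow peaks in the submental channel first, outlasts short pulses and keeps its duration as pulses lengthen. Then divide swallows by stimuli in each phase bin.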